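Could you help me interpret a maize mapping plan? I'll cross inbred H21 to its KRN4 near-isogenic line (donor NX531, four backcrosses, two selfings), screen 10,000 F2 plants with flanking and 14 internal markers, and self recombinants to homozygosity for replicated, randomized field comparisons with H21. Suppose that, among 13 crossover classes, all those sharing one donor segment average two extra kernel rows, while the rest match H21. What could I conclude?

Substitution mapping works best in inbred material with a uniform background, enough recombination and a phenotype that can be measured repeatedly on fixed genotypes. Maize largely meets these requirements. It selfs readily, and kernel row number is heritable enough for a two-row difference to stand out in replicated trials.

Background uniformity is the first assumption to examine. Four backcrosses leave roughly 3% donor genome on average before selfing, plus extra around the selected locus, and this could include another row-number gene. However, an unlinked donor segment would segregate independently of the KRN4 crossovers. To produce this result, it would have to accompany all the high classes and miss all the others. With several classes on each side, that is very unlikely, and it would more probably cause scatter within groups. Linked donor DNA beyond the flanking markers is also a poor explanation if recombinants from both directions share the effect.

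The method also assumes that the parents have comparable sequence between markers. Maize inbreds often differ by transposon insertions and missing or duplicated sequence, which can suppress crossovers and make a reference interval misrepresent the donor's DNA. Here, 13 crossover classes show that useful recombination occurred. Structural differences could therefore affect the interval's size and contents, but would not undo its association with the trait.

The sound conclusion is that the shared segment contains a variant, or tightly linked variants, whose NX531 allele adds about two rows when homozygous in H21 under the tested conditions. Its limits are the nearest informative crossovers, conservatively the markers just outside them. This locates KRN4 without identifying the causal change or gene, since the segment could regulate a gene outside it. Sequencing the interval in both parents and comparing nearby gene expression in immature ears would be the next steps.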